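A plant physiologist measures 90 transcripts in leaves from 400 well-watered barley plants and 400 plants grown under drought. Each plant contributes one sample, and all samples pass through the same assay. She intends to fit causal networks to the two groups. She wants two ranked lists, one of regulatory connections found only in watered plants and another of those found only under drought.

Bootstrap each group at its full size, and compare how often each edge appears. This ordinary procedure serves for both of her lists.

More care is needed when one group is much larger. Weak shared edges are then detected more readily in the larger group and can look unique to it. In that case, the scheme depends on the direction of the comparison. For edges unique to the larger group, both are still bootstrapped at full size, since downsampling usually costs more signal than it removes bias. For edges unique to the smaller, the larger is subsampled without replacement to match the bootstrapped smaller one. Here, however, each group has 400 plants. Neither gains power from its size, and there is nothing to match.

The analysis therefore proceeds as usual.

1. Draw 400 plants with replacement from the watered group, fit a network, and repeat many times. Do the same for the drought group, using identical algorithm settings.
2. For every edge, record fW and fD, the fractions of watered and drought fits containing it. These frequencies show instability that a single fitted graph would hide.
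3. Rank watered-only candidates by fW − fD and drought-only candidates by fD − fW.
4. Simulate network pairs with known differences, 400 observations each, and plausible densities, effect sizes and distributions. Compute the area under the ROC curve (AUROC) and the precision-recall area for each list, both with and without edge orientation.
5. Use those simulations to settle on an algorithm, such as PC or FGES, and a score cutoff, such as the one maximizing F1. Apply these choices to the barley data.

The scores are heuristic rankings and should not be read as probabilities. They concern whether an edge is present, and their behavior under hidden confounding or changes in edge strength is not established.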